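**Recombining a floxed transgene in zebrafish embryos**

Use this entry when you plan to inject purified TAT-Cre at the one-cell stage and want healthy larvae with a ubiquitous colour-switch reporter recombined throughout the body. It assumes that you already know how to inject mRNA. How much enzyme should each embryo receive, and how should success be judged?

1. Aim for 1–2 ng, beginning with 2 nL at 1 µg/µL. Protein is needed in larger amounts than mRNA, probably because each transcript is translated many times. A dose of 100 pg supplies too little Cre for detectable recombination, and 0.5 ng mostly yields mosaics.
2. Inject into the cell, since enzyme left in the chorion produces no detectable switch.
3. For each new lot or line, give 0.5, 1, 2 and 5 ng to siblings in calibrated 2 nL drops, with a mock group, as the best amount may shift.
4. Assess health on day 1. Expect control-like survival near 1 ng, but death or malformation in about half the embryos at 10 ng.
5. On day 4, look for loss of the starting colour, because mosaics also display the new one. Confirm a few larvae by PCR for the unrecombined allele.
6. Count the carriers that are both healthy and wholly switched, which should be around two thirds at a good dose. Adopt the dose with the highest yield.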